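Two mice cross a beam in the same time, and it is tempting to call them equally coordinated. But one may have walked while the other, mildly impaired, crawled along on its belly. The clock gives full marks to both.

Yeast tests that report protein binding through growth can be just as undiscriminating. An enzyme that promotes binding by attaching phosphate may still give growth when its catalysis is disabled, probably because it also forms a physical bridge between the partners. In both cases, an ability seems unimportant because something else achieves the result.

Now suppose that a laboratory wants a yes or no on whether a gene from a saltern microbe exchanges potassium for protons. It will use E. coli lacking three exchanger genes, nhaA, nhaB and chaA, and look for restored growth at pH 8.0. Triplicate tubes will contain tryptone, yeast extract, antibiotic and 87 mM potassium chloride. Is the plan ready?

Growth is again the only score, and the bacteria have their own equivalent of crawling or bridging. Plentiful potassium helps them withstand alkali, probably through transporters they retain. Cells without the new gene will grow, shrinking a decisive rescue to a difference of degree. Increasing the pH to 8.5 can halt cells with a real exchanger too.

The laboratory should leave out the potassium chloride, since the nutrients provide enough potassium, and buffer at pH 8.0 with 100 mM HEPES–Tris. It should measure turbidity after 24 hours at 37 °C. All strains must grow at pH 7.0, while at pH 8.0 a known potassium exchanger must rescue, and neither empty vector nor an exchanger limited to sodium and lithium should.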